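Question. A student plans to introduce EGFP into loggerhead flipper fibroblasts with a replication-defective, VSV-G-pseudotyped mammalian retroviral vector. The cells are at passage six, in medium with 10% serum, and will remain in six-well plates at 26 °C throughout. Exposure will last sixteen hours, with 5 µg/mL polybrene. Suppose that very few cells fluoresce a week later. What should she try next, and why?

Model answer. The usual worry is that turtle cells lack a receptor for the vector, but the VSV-G envelope permits entry into a very wide range of vertebrate cells.

More telling is that a process native to one organism is being run under conditions that suit another. Biological machinery tends to perform best near the temperature at which it evolved, and healthy recipient cells are no guarantee that an imported component is working well. Here a mammalian vector must establish itself eleven degrees below its accustomed temperature. Delivery is poor under those conditions, probably because its enzymes are sluggish, although that explanation is untested. She could wrongly decide that turtle fibroblasts resist transduction.

She should give the infection its own temperature, since these cells withstand 12–20 hours at 37 °C despite being grown at 26 °C. At biosafety level 2, she should cover cells at 40% confluence with 1 mL of filtered supernatant and 1 mL of complete medium, with polybrene as before. After sixteen hours at 37 °C in humidified 5% CO₂, they get fresh medium and go back to 26 °C, to be scored at three days and at five to seven. About a third may fluoresce, though the improvement is more certain than its size.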